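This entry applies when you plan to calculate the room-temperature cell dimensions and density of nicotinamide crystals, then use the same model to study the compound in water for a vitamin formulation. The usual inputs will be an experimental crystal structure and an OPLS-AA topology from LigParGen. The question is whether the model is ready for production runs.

1. Prepare a second, complete parameter set from tabulated OPLS-AA. The shared name does not ensure shared behavior. For urea, the two are effectively different force fields, and LigParGen's makes solutions too dense.

2. Run the experimental crystal with each set for about 10 ns at 300 K and 1 atm, letting each axis scale independently. Minimization cannot show whether a lattice survives thermal motion.

3. Inspect the packing, which is the decisive check. Require the experimental arrangement and steady cell lengths near measured values. LigParGen's urea can become amorphous despite a plausible minimized cell and cohesive energy, though only a lone visual observation supports this. Whether nicotinamide does likewise is unknown, and LigParGen has worked for other small organics.

4. If both sets fail, review the setup, since they may share an error, and try another force field.

5. For each passing set, compare aqueous density and diffusion with experiment, because a stable crystal does not validate a solution. Adopt a set that meets your needs in both phases, including LigParGen's if it qualifies.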